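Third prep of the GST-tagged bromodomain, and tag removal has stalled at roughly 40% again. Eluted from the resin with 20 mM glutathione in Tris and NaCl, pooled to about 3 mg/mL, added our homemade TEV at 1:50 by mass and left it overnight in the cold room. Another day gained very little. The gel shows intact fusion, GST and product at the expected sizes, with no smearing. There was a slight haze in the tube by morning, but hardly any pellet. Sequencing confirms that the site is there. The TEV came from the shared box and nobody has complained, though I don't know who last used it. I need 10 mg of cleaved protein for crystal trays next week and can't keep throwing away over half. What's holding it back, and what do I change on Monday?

My first suspect is too little active TEV. An unverified shared stock at 1:50 in the cold has little margin, and the stall and slight haze would fit the protease precipitating or oxidising overnight. Next is a fraction of fusion in soluble aggregates with the site buried. Third is a site crowded by GST or the bromodomain, although that usually gives slow, continuing cleavage.

On Monday morning, spin some stalled digest hard and split the supernatant into three 50 µL samples. Add nothing to one, shared TEV at 1:10 to another, and fresh commercial or recently validated TEV at 1:10 to the third. Give them all 1 mM fresh DTT and three hours at room temperature, then run a gel, including the pellet to see what the haze is.

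If only the new TEV finishes the job, replace the stock. If both do, you needed more enzyme or better conditions. In either case, digest the bulk at 1 to 2 mg/mL with good TEV at 1:20, dialysing against 50 mM Tris pH 8.0, 200 mM NaCl, 5% glycerol, 0.5 mM EDTA and 1 mM DTT. Allow three hours at 20 °C, add a second dose and leave it cold overnight. Check your elution buffer's pH too, because 20 mM glutathione can acidify Tris enough to cause both poor cleavage and haze. If it is low, that becomes the prime suspect, and you should adjust the test samples to pH 8 first.

If neither enzyme helps, run gel filtration. Uncut fusion in the void is aggregated, so induce at 18 °C and keep the next prep dilute. A normal dimer suggests a crowded site, which needs a longer linker, so scale up for next week and reclone later.

Save any uncut material for redigestion. After dialysis, pass the digest over glutathione resin, then nickel if only the TEV is His-tagged, and finish by gel filtration. The bromodomain is only about a third of the fusion's mass, so budget 45 to 50 mg of fusion for 10 mg of product, or around 100 mg if cleavage stays at 40%.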